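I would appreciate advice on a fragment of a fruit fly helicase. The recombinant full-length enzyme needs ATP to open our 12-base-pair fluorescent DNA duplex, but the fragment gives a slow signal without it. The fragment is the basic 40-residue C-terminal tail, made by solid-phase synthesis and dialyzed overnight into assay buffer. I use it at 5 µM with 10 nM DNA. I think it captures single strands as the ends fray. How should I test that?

The standard approach is to omit ATP and attribute any remaining signal to passive melting or a nuclease. Its weakness is that a motor core purified from cells can apparently bring nucleotide along despite overnight dialysis. Such preparations need an A260/A280 comparison, longer dialysis, and another ATP test. Your tail was made chemically and lacks the nucleotide-binding core, so that concern does not apply and the standard approach is sound.

1. Mix the peptide with the labeled strand alone to see whether binding changes the dye's brightness.
2. Stop reactions with protease and an unlabeled trap strand, and look for released strands on a native gel. Include a peptide-free control, since the trap can invade short duplexes.
3. Confirm on a denaturing gel that the DNA remains uncut.
4. Measure binding to single strands and duplex, then titrate the peptide in the opening assay.
5. Repeat with a longer, more stable duplex.

Your model is supported if the peptide prefers single strands, releases intact DNA in step with binding, and struggles with the more stable substrate.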